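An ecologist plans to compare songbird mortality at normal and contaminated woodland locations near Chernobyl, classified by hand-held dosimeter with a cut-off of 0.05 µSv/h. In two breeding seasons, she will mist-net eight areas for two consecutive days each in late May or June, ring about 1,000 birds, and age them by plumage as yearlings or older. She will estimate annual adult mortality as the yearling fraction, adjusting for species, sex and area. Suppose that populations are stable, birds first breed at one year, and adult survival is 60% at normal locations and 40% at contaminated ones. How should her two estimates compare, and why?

In a stable population, the adults that die each year are replaced by an equal number of new breeders. Because these birds first breed at one year, the replacements are yearlings, and the yearling fraction of the breeding population equals annual adult mortality. Survival of 60% therefore gives 40% yearlings, while survival of 40% gives 60% yearlings.

The nets sample that population imperfectly, so we should ask whether age affects capture. Yearlings may range more widely or be less wary, which would inflate the mortality estimates. However, she uses the same method in the same season at both kinds of location, so any such bias should be largely shared. If yearlings were 20% more catchable, the fractions would be about 44% and 64%. Even if they were 50% more catchable, she would find about 50% and 69%. The absolute values move, but the gap hardly changes. To erase it, the capture advantage of yearlings would have to be 2.25 times as great at normal locations as at contaminated ones, and nothing in the design suggests such a difference. Two-day visits also give birds little opportunity to learn the net positions.

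The sample is adequate for a contrast this large. With roughly 500 birds in each class, the standard error of the difference is about 3 percentage points. Variation among areas and species will widen that somewhat, but a 20-point gap should still be evident.

Her estimate of annual adult mortality should therefore be higher at contaminated locations, at roughly 60% against 40% at normal ones, or about one and a half times as high. More adults die there each year, so a larger share of the breeding population consists of first-year replacements.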